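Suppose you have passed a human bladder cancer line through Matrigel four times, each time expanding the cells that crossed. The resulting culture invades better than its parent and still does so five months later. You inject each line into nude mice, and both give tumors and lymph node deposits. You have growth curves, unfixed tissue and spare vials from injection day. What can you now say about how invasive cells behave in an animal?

A selected culture can stay invasive for months while many of its cells remain parental-like. The mouse then selects again, and those leftover cells can build nearly every lesion. Your growth curves cannot tell you whose growth you measured.

So begin with a heritable difference. Compare the two cultures by DNA-content flow cytometry, sort any distinct peaks, and profile their copy number separately. Say the selected culture has an extra near-tetraploid peak. Parental G2/M cells sit there too, so exclude doublets and look for its own G2/M peak at twice the signal.

Now comes the step that matters most. Measure that population's share of the injected batch, then its share of human tumor nuclei in every tumor and node. Leave out mouse stroma, which runs below human lymphocytes. Because ploidy can change, confirm ancestry with a copy-number marker.

Credit only the populations you recover. If the selected cells have dwindled, they lost in this mixture and this host. To learn whether they form tumors alone, purify them, retest invasion and inject them separately.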